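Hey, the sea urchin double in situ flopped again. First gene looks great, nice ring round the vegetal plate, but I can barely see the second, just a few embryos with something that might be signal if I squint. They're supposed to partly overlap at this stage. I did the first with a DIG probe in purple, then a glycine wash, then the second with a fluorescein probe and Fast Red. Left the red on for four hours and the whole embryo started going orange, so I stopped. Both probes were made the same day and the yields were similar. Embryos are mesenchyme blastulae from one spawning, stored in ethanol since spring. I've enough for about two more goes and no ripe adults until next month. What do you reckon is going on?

Most likely your second gene is losing out because it has the weaker label, the less sensitive substrate and the second turn. The orange is Fast Red background, so developing longer won't help.

Spend part of one batch on single stains, with 30 or so embryos each:

1. Try the second gene with a DIG probe in purple. If even this is weak, suspect low expression at this stage or the probe itself, and check its orientation or make a longer one.
2. Try the existing fluorescein probe in purple. If it's much worse than DIG, remake it, since similar yields don't guarantee similar labelling.
3. Try the fluorescein probe in Fast Red, with and without your glycine wash. If both are weak but purple works, blame the substrate. If only the washed sample fails, limit the wash to ten minutes and rinse thoroughly back to neutral.

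For the double, I'd expect swapping labels to fix it. Detect the strong gene first with fluorescein and fresh, filtered Fast Red, then the weak one with DIG in purple. Mount in glycerol, because alcohol dissolves the red. Your good first stain says the stored embryos are fine.

Purple can also hide red where they overlap, so photograph between colours. If you need to show co-expression in individual cells, use the last batch for two-colour tyramide fluorescence or HCR instead.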